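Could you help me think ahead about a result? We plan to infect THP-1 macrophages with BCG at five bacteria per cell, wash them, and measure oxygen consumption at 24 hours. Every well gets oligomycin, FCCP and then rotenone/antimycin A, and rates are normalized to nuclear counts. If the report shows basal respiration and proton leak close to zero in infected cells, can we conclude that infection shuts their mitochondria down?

Both numbers depend on a background that is measured last and subtracted from readings taken much earlier. That works only if the intervening treatments leave the background alone. If they raise it, you subtract something that wasn't there at the time.

Your background is the rate after rotenone/antimycin A. In heavily infected macrophages, FCCP followed by those inhibitors can raise it, probably through an oxidative burst. Uninfected controls are less likely to be affected, so a real but partial suppression could look like a shutdown.

You couldn't draw that conclusion with FCCP in every well. The final rate can even exceed baseline, making basal respiration and leak negative, and small positive values may be biased too. Split each condition, controls included, into two arms of at least six wells on the same plate. Give one the usual sequence and the other vehicle in place of FCCP. For each condition, average the minimum rates after rotenone/antimycin A in its FCCP-free wells. Subtract that from the last baseline reading for basal respiration, and from the oligomycin minimum for leak.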